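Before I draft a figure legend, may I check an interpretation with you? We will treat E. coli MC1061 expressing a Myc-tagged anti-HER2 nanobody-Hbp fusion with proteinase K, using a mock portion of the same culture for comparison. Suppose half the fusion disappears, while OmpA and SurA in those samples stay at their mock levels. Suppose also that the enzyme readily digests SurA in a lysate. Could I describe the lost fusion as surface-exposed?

Yes. A partial loss is doubtful when a soluble periplasmic protein falls by a similar amount. That happens with some nanobody-autotransporter fusions in MC1061, where almost half of SurA can go despite nearly intact OmpA. In your scenario, SurA is sensitive to the enzyme and is fully retained in the very cells that lose the fusion. There is no periplasmic background to explain your loss, so the normal interpretation applies.

Carry on with the paired digest. Stop both portions with PMSF before lysis, load equal cell equivalents, and quantify unsaturated bands. Divide the treated signal by the mock signal for each protein, and show all three blots together so that readers can see the retained SurA. Add the customary anti-Myc staining of unpermeabilized cells as confirmation. You have no reason to lower induction, soften the digest or troubleshoot with uninduced cultures.

With those readings, write that about half of the fusion was accessible to external protease while SurA and OmpA were protected, indicating exposure on the cell surface.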